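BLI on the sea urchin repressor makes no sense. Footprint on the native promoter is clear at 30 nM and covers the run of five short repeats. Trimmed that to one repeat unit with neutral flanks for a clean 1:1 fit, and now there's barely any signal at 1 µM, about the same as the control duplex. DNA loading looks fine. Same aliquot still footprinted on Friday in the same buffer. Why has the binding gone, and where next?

You have most likely trimmed away something the binding depends on. Friday's footprint and the normal loading argue against dead protein or missing DNA.

1. The repressor probably needs several repeats, either as an oligomer or through cooperation between neighbors. One repeat alone can easily be too weak to see at 1 µM, and restoring the others would fix that.
2. The real site may span a repeat junction or include native flanking bases. Two repeats or the native flanks would then rescue it.
3. The short duplex may hold the site too close to the sensor. Adding 10 to 15 bp at the biotin end would help.

Next, run the whole footprinted region alongside one, two and three repeats and your control duplex. Keep the native spacing, and hold the length constant by scrambling the unwanted repeats. Load lightly and titrate from about 3 nM to 1 µM. Full rescue with two repeats suggests a dimer or junction site, while further large gains suggest cooperative assembly. Inserting 5 or 10 bp between repeats then tests whether helical phasing matters.

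If even the full region fails on BLI, try the same duplexes by gel shift or anisotropy to see whether the surface is responsible.

A 1:1 fit may never suit this protein. In that case, report an apparent half-saturation concentration and Hill coefficient from equilibrium responses.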